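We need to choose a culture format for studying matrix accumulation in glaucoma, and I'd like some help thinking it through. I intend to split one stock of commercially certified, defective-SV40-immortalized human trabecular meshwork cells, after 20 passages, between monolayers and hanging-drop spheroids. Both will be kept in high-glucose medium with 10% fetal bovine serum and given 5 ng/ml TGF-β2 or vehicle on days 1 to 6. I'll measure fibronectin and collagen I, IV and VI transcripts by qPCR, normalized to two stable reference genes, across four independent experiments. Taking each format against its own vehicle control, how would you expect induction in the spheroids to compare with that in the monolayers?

TGF-β2 drives matrix transcription through Smad signalling, and cytoskeletal tension reinforces that response. Monolayer cells are spread on very stiff plastic, which favours stress fibres and YAP/TAZ activity, and every cell sees the full dose. Spheroid cells occupy a much softer environment, and those inside may receive less ligand because outer cells bind and consume it. Spheroids also retain their own matrix and secreted factors, which can raise baseline expression and leave less room for a fold increase.

One might wonder whether an immortalized line at passage 20 still behaves like trabecular meshwork. To upset this comparison, the cells would need to differ between formats or have lost their TGF-β response. Both formats come from one certified stock, each has its own vehicle control, and matrix induction by TGF-β is a robust property of mesenchymal-type cells. The line's history is therefore unlikely to change the comparison.

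The individual genes need not move together. Fibronectin and collagens I and IV are the likeliest to rise clearly, while collagen VI is less predictable. These transcripts report the drive to make matrix, so a smaller fold change need not mean less deposited protein.

I would expect clear induction in the monolayers, roughly two- to severalfold for the responsive genes, and generally weaker, more gene-selective induction in the spheroids, with some transcripts barely changing by day 6. I am moderately confident of that direction, and less so of its size.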